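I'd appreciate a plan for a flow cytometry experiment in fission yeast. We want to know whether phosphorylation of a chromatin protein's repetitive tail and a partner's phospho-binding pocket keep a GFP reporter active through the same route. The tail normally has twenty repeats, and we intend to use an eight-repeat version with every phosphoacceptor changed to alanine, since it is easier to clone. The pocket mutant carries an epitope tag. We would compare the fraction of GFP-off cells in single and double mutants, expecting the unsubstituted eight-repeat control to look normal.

Make the twenty-repeat alanine allele your main strain. The eight-repeat version changes both phosphorylation and length, so adding the pocket mutation gives you a triple mutant.

This matters for S. pombe Spt5-T1A paired with tagged Prf1-R227A in an ade6 trans-silencing colony assay. There, shortening converts apparent epistasis into strong synergy, although the short, unsubstituted control looks wild-type. Your protein and readout may behave differently, but that is reason to check before trusting eight repeats. Counting more cells cannot remove a genetic confound.

1. Have the full tail synthesized with all twenty repeats substituted. Integrate it at the endogenous locus and confirm its length and substitutions.

2. Assemble wild type, the alanine mutant, the pocket mutant and the double. Also pair the tagged wild-type partner with each tail allele, because the tag alone can mimic a pocket mutation.

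3. If you keep the short tail, run its matching set alongside. Include the pocket mutant with eight unsubstituted repeats, which tests whether shortening suffices for any synergy.

4. Grow three or four independent cultures per genotype and measure them together. Gate on single cells, since unseparated cells can distort the off fraction, and apply one GFP threshold throughout. Calculate uncertainty across cultures.

5. Call the single-mutant off fractions a and b. If background is negligible, independent action predicts a + b − ab, and epistasis predicts roughly the larger of a and b. When both are small, a nonsignificant difference may leave additivity open.

6. Read the twenty-repeat result together with a binding assay and another phenotype. Epistasis favours a common route. Synergy makes separate contributions more plausible, though two partly functional alleles in one route can also produce it.

Assign the pathway from the twenty-repeat strains, and make no claim of separate routes from synergy that appears only with eight.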